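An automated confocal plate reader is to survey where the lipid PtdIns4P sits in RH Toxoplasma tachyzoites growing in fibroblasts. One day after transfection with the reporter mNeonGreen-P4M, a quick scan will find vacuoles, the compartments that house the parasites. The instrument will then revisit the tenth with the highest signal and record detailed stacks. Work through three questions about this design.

**1. What will the selection rule favour?**

It will favour altered parasites. In cultured RH tachyzoites, high P4M levels often generate an apical cluster of vesicles carrying secretory cargo from dense granules, and P4M lights it up.

**2. How can you detect this?**

Immunostain one well for the cargo protein GRA3. Using that stain, compare cluster frequency among bright, dim and untransfected vacuoles, taking roughly 50 of each.

**3. What should the instrument collect instead?**

There is no agreed intensity limit, so program it to revisit dim vacuoles in the range where GRA3 resembles the untransfected pattern.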